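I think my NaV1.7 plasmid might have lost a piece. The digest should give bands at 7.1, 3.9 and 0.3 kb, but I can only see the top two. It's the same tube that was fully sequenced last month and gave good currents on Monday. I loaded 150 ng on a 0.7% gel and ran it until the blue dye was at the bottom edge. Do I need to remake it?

No, there's no reason to remake it. The 0.3 kb fragment almost certainly ran off the gel, since it travels ahead of bromophenol blue in 0.7% agarose. It also accounts for only about 4 ng of your 150 ng, so it would have been hard to see anyway.

Your two large bands are as expected, and this same tube has been sequenced and gave good currents. NaV1.7 plasmids rearrange while growing in bacteria, not while stored as purified DNA, so carry on using it.

If you'd like to see the small band, digest about 1 µg and run it on a 1.5% gel beside a 100 bp ladder, stopping when the dye is halfway down. Save the full sequencing check for the next time you grow a new prep.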